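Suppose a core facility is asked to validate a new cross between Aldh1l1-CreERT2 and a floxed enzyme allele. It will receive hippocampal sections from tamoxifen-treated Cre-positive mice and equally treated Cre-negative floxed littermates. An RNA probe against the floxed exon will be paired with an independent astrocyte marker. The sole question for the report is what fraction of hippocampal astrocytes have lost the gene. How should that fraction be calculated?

Let p be the fraction of marker-positive astrocytes with detectable probe signal in control sections. In Cre-positive mice, let r be the fraction that have lost both alleles. Assume that their old transcripts have decayed and that cells retaining an allele are detected as readily as control cells. The fraction still positive is then q = p × (1 − r), which gives r = 1 − q/p.

Every term comes from astrocytes in brain sections. The driver can also lower a floxed gene's protein in tongue nerves, as is known for Cav2, and that matters when nerves serve as a control or when a phenotype is credited to one cell type. This report does neither, and no change in a peripheral nerve can alter whether a hippocampal astrocyte has lost its gene.

Identify astrocytes with the probe channel hidden, then score both genotypes against the same threshold. Take p from the mean of the control mice and calculate r for each Cre-positive mouse. Report that estimate as the deletion efficiency, with no nerve analysis required.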